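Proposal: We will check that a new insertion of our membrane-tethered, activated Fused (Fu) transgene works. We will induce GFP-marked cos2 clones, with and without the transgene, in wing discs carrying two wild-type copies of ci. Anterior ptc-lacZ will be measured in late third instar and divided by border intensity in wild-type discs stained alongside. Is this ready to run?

Review: I paused over testing an activator after removing another regulator of its target. A target that has lost some of its input sites can respond differently once a partner is gone too. Ci does this: without Cos2, activated Fu fails to stimulate variants missing a cluster of Fu sites, and often inhibits them, for unknown reasons. In a test like yours, that would make a good transgene look useless.

That outcome needs missing sites, however, and your Ci has them all. Intact Ci is still strongly stimulated by Fu without Cos2. Run the plan as written. A working insertion should raise the reporter above that of clones without the transgene, to about the full border level, and you can take that rise as evidence that it works.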